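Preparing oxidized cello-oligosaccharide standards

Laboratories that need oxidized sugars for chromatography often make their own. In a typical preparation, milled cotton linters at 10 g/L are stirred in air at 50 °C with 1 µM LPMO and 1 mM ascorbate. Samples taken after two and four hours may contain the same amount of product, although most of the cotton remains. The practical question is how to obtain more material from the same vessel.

Test a second dose of enzyme on its own, and withhold further ascorbate until it proves useful. Ascorbate's reputation for instability makes renewing everything seem prudent, yet the reducing power can outlast the catalyst. In that event, additional ascorbate is unnecessary and may shrink the harvest. The likely explanation, which remains an inference, is that it produces more hydrogen peroxide than the incoming LPMO can safely use.

The choice is made on five small portions of the suspension. One serves as a reference. The rest receive, at the initial doses, copper-loaded LPMO, LPMO and ascorbate, ascorbate, or cotton and ascorbate. Some 20 hours later, the filtrates are digested with endoglucanase and their oxidized dimers and trimers are measured. For each portion, gain = (measured concentration × dilution factor) − reference concentration.

A gain from LPMO alone, with none from the enzyme-free supplements, identifies inactivation. The vessel then receives only enzyme, unless the combined supplement gained more. Because the supporting evidence is narrow, repeat this check for each new substrate, enzyme or round of feeding.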